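To discover which gut bacteria are dividing, microbiologists offer them a chemical tag that lodges in new DNA. Incubated in diluted fluid from mouse feces, the cells take up almost none. Mix that fluid equally with rich broth and labeling appears, probably because replication now has the materials it needs.

Biotechnologists meet something similar in oxygen-limited fermentors. A Corynebacterium strain stripped of its lactate pathway can look crippled until urea is added, possibly because it provides nitrogen or carbon dioxide. In both cases, what seems a property of the cells depends on their provisions.

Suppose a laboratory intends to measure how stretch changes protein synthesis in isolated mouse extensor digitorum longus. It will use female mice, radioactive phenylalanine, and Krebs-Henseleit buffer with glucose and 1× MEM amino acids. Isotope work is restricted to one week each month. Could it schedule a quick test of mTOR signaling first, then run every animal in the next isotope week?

That timetable commits everything before anyone has checked that a minimal recipe supports the output of interest. Building new material takes many supplies, and one deficiency can make healthy cells seem inert. The buffer is this laboratory's fecal fluid or urea-free medium, and the risk is a whole cohort spent on a false negative.

The quick test would give no protection. In this buffer, stretched muscle activates mTOR, a growth-control pathway, without detectably making more protein. In the richer culture medium DMEM, both rise. The evidence comes from one laboratory, and although nutrition is the probable explanation, the crucial ingredient is unknown.

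The better schedule gives the first isotope week to a pilot in high-glucose DMEM, changed every half hour, with 90 minutes of intermittent 15% stretch and labeling during the final 30. Book the full cohort, in the same medium, once incorporation itself has risen.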